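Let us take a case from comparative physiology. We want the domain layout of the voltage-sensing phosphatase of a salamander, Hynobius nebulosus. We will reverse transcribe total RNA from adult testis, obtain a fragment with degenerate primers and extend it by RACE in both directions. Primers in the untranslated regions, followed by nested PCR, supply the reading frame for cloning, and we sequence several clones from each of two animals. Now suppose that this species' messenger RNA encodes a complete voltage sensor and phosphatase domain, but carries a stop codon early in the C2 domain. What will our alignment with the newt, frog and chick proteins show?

I want to follow this message through the procedure and see whether anything would misrepresent it. A stop codon has no effect on reverse transcriptase or PCR, so RACE will read through it towards the poly(A) tail. Primers in the untranslated regions will then recover the whole reading frame without presupposing where it ends.

Could the method itself produce a short protein? Reverse transcription and nested PCR do introduce errors, and an occasional clone might acquire a nonsense change or frameshift. To mislead us, though, the same error would have to dominate the clones from two separately processed animals, which is very unlikely. Mispriming at an internal A-rich stretch could shorten a 3′ RACE product, but that would normally leave an open frame running off the end, whereas here we should find an in-frame stop with further sequence behind it.

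I also wonder whether nonsense-mediated decay could hide the transcript. If the stop lies well upstream of an exon junction, it might lower the abundance, but decay is rarely complete, and nested PCR needs very little template. It would not alter the sequence recovered.

I therefore expect the Hynobius protein to align with the newt, frog and chick proteins through the four transmembrane segments of the voltage sensor, the linker and the entire phosphatase domain, including its CX5R catalytic motif. It will continue briefly into the C2 domain and then end, while the other three run on through their complete C2 domains. The stop should occupy the same position in clones from both animals, correctly showing that this testis message encodes a protein lacking most of its C2 domain.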